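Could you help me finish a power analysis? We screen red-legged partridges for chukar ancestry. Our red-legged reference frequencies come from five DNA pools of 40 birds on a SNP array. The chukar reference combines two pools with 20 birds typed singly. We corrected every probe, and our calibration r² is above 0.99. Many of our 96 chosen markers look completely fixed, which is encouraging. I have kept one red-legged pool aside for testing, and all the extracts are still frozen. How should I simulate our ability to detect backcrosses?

I would be most careful about those fixed markers. An array can miss an uncommon allele in mixed DNA, and estimates beyond the possible range get clipped to 0 or 1. Your simulation would then treat an allele that pure birds sometimes carry as proof of chukar ancestry. Together with ordinary measurement error, this can exaggerate both Fst and power. Your r² is dominated by the wide spread of frequencies and says little about these errors, while your spare pool shares them.

Here is my plan.

First, thaw the extracts behind some pools and genotype those birds singly, avoiding the calibration birds if you can. Holding the comparison population constant, compute Fst from the pools and again from the genotypes. Do this for the whole array and for your 96 SNPs. The gaps tell you your own inflation.

Second, look up how common the supposedly absent alleles really are, and use that to set a floor, ε. Try 0.025 initially. Pooled zeros become ε, and pooled ones become 1 − ε.

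Third, take each frequency f after that change and sample Beta(kf, k(1 − f)) with k = 200 until a value lands closer than f to the other species' frequency. Keep that value. Adjust both species, because your chukar reference is partly pooled too.

Fourth, simulate pure birds and see whether their panel Fst has dropped by at least the panel gap you measured. If it has not, reduce k and redraw. Once it has, simulate your backcrosses and score their detection.

Finally, rerun everything with partridge populations that did not help choose the SNPs, to deal with selection bias.

Describe the outcome as a cautious forecast. The adjustment has been evaluated only on simulated hybrids, so check birds of known pedigree if you have any, and don't publish the shifted frequencies as unbiased species estimates.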